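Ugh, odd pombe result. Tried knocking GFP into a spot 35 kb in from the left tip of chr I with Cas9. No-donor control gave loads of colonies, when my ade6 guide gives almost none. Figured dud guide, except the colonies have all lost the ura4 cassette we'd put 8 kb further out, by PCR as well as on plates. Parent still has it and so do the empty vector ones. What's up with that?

Your guide is probably cutting well, and the cells survive by losing the chromosome tip, ura4 included. That last 35 kb is dispensable subtelomere. The break is probably chewed back to a repeat that recombines with another chromosome end, removing the target for good, though telomere addition is also possible. At ade6, losing the arm is lethal.

To confirm the route at this end, PCR a few colonies at another distal spot and at intervals for tens of kilobases inward, checking that the primers are unique among the subtelomeres, then sequence the junction. If the distal spot survives, suspect a local deletion or conversion instead.

For the knock-in, use about 1 µg of donor with 500 bp arms that destroys the target, keep selection for ura4, and check both junctions. Colony counts won't tell you whether it worked, because cutting here needn't kill unedited cells. Subtelomeric silencing can weaken ura4 and GFP, so screen by PCR. If that fails, put a drug marker in the donor or move inward past the first essential gene.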